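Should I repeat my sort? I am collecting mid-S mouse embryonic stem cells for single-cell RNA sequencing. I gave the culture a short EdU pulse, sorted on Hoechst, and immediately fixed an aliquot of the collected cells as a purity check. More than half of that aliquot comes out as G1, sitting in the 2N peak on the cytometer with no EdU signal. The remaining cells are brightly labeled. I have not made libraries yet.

Yes, repeat it. A good S-phase sort of these cells can look mostly G1 when phases are inferred from RNA with Seurat's default markers, because G1 is what the software assigns when neither score is positive. Your evidence is physical, however. Cells with 2N DNA and no EdU are not in mid-S, and their bright neighbors show that the labeling worked. Treat this as ordinary contamination. Check the drop delay, stain stability and doublet exclusion, move the gate away from the 2N peak, and verify purity again before preparing libraries.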